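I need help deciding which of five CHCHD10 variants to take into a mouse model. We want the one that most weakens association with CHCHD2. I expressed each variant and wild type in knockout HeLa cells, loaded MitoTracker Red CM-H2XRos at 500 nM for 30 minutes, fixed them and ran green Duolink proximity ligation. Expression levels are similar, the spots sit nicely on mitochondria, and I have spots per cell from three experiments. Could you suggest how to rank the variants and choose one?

Repeat the counts without MitoTracker before you choose. Loading that dye can reduce the number of PLA spots, and all your counts come from loaded cells. Dividing by wild type may not remove the error. Uptake depends on membrane potential, so a variant that depolarizes mitochondria might take up less dye, lose fewer spots and look less impaired than it is. The evidence for the loss is limited, and its size and cause are unknown, so I cannot correct your spreadsheet. Your existing images remain useful for localization.

1. In each of at least three independent experiments, seed two parallel coverslip sets for wild type and every variant.

2. Leave the counting set undyed, together with primary-omission controls and the parental knockout. Load the second set as you did before.

3. Fix everything in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Carry both sets together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.

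4. Take whole-cell z-stacks of the undyed set, make maximum projections and apply a single threshold chosen from the negative controls. Divide total spots by nuclei.

5. Confirm each variant's localization in single planes from the stained set, since projections can suggest overlap that isn't there. Leave these cells out of the ranking.

6. Measure mitochondrial volume per cell in the stained set. If the variants differ in membrane potential, use immunofluorescence on extra coverslips to measure area instead. Where content differs, also calculate mean undyed spots per cell divided by mean content per cell.

7. Express each variant's undyed count relative to wild type within each experiment, and rank the average ratios with confidence intervals. Favor a variant whose reduction is reproducible and remains after allowing for mitochondrial content.

To learn whether the dye affected your first ranking, image both new sets identically and calculate 1 − (stained ÷ unstained spots per cell) for each line. Rely on the old counts only if that loss is similar across lines and small compared with the gaps between your candidates.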